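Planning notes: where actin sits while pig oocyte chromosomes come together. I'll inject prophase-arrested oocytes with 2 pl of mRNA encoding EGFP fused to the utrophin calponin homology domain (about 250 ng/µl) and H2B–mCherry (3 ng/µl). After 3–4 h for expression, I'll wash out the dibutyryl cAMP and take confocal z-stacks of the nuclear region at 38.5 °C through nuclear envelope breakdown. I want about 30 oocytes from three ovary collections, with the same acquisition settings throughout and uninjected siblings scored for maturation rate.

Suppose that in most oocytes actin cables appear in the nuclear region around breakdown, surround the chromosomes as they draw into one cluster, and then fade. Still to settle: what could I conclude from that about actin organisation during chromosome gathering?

We're borrowing a probe established largely in frog oocytes and widely used in mouse oocytes. It relies on conserved actin, sparse binding and a clear optical path. Pig oocytes have the first, so let's check the others.

Could the probe build the cables? At high levels it can stabilise filaments, including nuclear ones. We inject 0.5 pg of mRNA, roughly half a million copies, into about a nanolitre. A few hundred proteins per transcript gives very roughly 0.1–1 µM probe against tens of micromolar actin. Creating cables would probably need much heavier occupancy, and we'd expect persistent bundles, especially in bright cells. Cables that appear at breakdown and then fade fit regulated assembly better, although their thickness or lifetime could shift somewhat.

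Pig oocytes are also lipid-rich and scatter light. That could hide fine filaments, but it would hardly create cables timed to breakdown.

We can therefore reasonably conclude that transient actin cables surround the chromosomes as they gather in most imaged oocytes. Phalloidin staining of uninjected oocytes at that stage would confirm this independently of the probe, which sibling maturation rates cannot do. Whether the cables actually move the chromosomes needs an actin perturbation.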